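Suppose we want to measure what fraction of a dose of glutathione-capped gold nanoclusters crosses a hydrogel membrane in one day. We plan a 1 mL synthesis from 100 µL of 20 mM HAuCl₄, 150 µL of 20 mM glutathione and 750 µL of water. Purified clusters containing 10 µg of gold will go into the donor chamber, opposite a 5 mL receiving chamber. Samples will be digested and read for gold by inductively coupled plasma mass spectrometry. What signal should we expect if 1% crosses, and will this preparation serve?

Most people would heat the mixture as written and take the signal as proportional to the amount of gold, and here that is right. We can see why by following the signal back to its source.

When these clusters are detected through oxidation of tetramethylbenzidine by peroxide, the rate is the gold concentration multiplied by the activity per unit of gold. The preparation then matters greatly, because growth at pH 10 gives roughly 30 times the activity of growth at the unadjusted pH of about 2.

Our samples, however, are digested and their gold is counted. The signal is S = b + kC, where b is the blank, k is the calibration slope and C is the gold concentration. Catalytic activity appears nowhere in that relation, so the calculation proceeds as usual.

1. The synthesis contains 100 µL × 20 mM = 2 µmol of gold, or about 394 µg. Even modest recovery will cover a 10 µg dose.

2. Heat it at 70 °C and 500 rpm for 24 hours. Exchange into Dulbecco's phosphate-buffered saline three times on 10 kDa filters, at 5,000 × g for 15 minutes, and filter at 0.22 µm.

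3. Obtain b and k from matrix-matched blanks and gold standards. Measure the purified stock so that the dose rests on recovered gold.

4. For a receiving sample diluted by a factor D during preparation, calculate the chamber concentration as D(S − b)/k.

5. Multiply that concentration by 5 mL and divide by 10 µg, in matching units, to obtain the fraction that crossed.

If 1% crosses, the receiving chamber holds 100 ng in 5 mL, or 20 ng/mL. After a tenfold dilution, expect the signal of a 2 ng/mL standard, which this technique measures comfortably. Keep the planned recipe and run the membrane experiment.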